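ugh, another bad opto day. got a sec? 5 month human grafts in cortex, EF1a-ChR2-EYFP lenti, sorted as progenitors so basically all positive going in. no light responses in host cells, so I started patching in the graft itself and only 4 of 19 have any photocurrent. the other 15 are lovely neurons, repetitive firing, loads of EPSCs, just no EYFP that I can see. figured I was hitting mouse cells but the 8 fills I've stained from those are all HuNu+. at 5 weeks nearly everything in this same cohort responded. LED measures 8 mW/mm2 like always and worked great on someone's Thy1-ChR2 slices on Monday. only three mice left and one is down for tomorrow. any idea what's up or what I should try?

My bet is lentiviral silencing, which happens even with EF1a as grafts mature. Healthy HuNu+ neurons lacking both EYFP and photocurrent fit nicely, so your silent host cells may still be connected.

I'd postpone tomorrow's mouse and stain spare sections for GFP and HuNu, alongside 5 week tissue if you have it. If expression has dropped, inject the remaining grafts with AAV-hSyn-ChR2-mCherry and wait 3 to 4 weeks. Keep volumes small and check spread, since transduced host neurons could fake graft output.

If tomorrow can't move, patch host cells beside surviving EYFP fibers, using 5 to 10 ms pulses and then 100 µM 4-AP. Freeze some graft too, since retained vector DNA would favor silencing over loss of transduced cells.

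Next cohort, CAG-ChR2 knocked into AAVS1 may hold up better, but neurons can silence transgenes there too. Check what fraction of human neurons still express it in a 5 month graft before relying on it.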